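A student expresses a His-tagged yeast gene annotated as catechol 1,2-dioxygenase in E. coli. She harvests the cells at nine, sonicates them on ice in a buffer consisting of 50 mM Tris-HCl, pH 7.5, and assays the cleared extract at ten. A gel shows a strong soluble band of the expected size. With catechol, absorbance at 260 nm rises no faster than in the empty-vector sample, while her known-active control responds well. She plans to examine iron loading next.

**1. When can sample handling make a working enzyme of this kind look inactive?**

This can happen when lysis buffer contains Roche cOmplete EDTA-free protease inhibitor or EDTA, either of which can remove most of the activity. Freezing or storing the extract can also give a false negative. These hazards are known from one yeast enzyme, and relatives may differ.

**2. Does any of that explain her result?**

It does not. Her buffer held only Tris, and she assayed unfrozen extract an hour after harvest. There is no additive to omit, so repeating the lysis for that purpose would tell her nothing new. Her positive control also shows that the assay detects product.

**3. How should she proceed?**

She should examine iron loading as planned, because the enzyme needs ferric iron and a soluble band does not show that the metal is bound. She can purify the protein and measure its iron content. If that is adequate, she should move or remove the tag and try other substrates before questioning the annotation.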